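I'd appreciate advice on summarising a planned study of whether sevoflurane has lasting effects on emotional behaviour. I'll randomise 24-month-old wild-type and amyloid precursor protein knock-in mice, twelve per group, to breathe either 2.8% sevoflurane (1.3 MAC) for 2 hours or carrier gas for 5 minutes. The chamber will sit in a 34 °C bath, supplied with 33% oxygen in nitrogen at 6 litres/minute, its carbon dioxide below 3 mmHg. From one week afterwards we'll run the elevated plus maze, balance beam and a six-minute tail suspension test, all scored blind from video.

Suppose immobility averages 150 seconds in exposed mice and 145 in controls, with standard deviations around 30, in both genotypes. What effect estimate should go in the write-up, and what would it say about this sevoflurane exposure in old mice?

With twelve mice per group and standard deviations of 30 seconds, the 5-second difference has a standard error of about 12 seconds, giving a 95% confidence interval of roughly −20 to +30 within each genotype. Since the genotypes agree, a model containing treatment and genotype can use all 48 mice, reducing the standard error to about 9 seconds.

Two hours of anaesthesia can depress breathing and circulation in old mice, which would matter if you had a deficit to attribute to the drug. Here there is none to explain, and such a disturbance would have to cancel a drug effect almost exactly in both genotypes. That is unlikely, especially with warming, supplemental oxygen and negligible rebreathing.

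Report an increase in immobility of 5 seconds (95% confidence interval roughly −12 to +22), with the maze and beam results given separately. This exposure produced no detectable lasting change in tail suspension immobility in old mice of either genotype, and an average increase above about 15% of the control value is unlikely.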